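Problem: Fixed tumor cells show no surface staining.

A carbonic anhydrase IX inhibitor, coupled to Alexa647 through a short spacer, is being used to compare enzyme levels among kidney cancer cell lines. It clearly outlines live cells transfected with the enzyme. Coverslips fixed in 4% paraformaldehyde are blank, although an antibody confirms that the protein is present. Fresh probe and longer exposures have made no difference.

Suspect that the dye has weakened binding. A fluorophore acts as part of a small ligand, even on an exposed spacer, and live overexpressing cells can conceal poor affinity. Longer exposures cannot recover probe that has washed off.

Remake the probe with a sulfonated rhodamine, preferably Alexa488. Measure both conjugates against the unlabeled inhibitor in one potency assay, then stain fixed and unfixed coverslips together. Keep the version that binds tightly and stains after fixation, even if its channel has more background. This dye preference comes from limited BACE1 work, so let your own comparison decide.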